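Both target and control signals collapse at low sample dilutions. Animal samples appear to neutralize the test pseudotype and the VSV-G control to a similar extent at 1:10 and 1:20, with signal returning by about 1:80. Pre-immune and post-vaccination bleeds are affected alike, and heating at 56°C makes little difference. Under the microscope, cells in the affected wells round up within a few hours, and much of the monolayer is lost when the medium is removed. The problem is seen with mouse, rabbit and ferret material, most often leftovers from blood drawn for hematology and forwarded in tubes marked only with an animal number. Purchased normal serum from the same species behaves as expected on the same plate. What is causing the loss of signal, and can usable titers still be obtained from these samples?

The likeliest cause is EDTA. Hematology leftovers are usually EDTA plasma, and chelating calcium and magnesium makes cells round up and detach, taking both signals with them. This also explains why heating fails and purchased serum behaves normally.

Ask the sender which tubes were used. To confirm, compare cells given suspect sample, normal serum, and normal serum containing about 5 mM EDTA before dilution, all without particles. Matching detachment that is prevented by added calcium would settle it.

Usable titers are often recoverable:

- For strong samples, fit only dilutions where the monolayer and VSV-G signal are normal, probably from 1:80 or 1:160. Report samples that do not reach 50% inhibition there as below that limit, since they may still contain antibody.
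- For weaker samples, exchange into buffered saline using a small desalting spin column, which removes EDTA and recovers antibody. Process a known positive alongside to check losses.
- Alternatively, add calcium chloride roughly equimolar to the EDTA, about 0.5 mM extra at 1:10. Plasma may clot once calcium is restored, so spin it before adding it to cells.

Underfilled tubes contain more concentrated EDTA, so judge the cutoff for each sample. For future bleeds, request a separate serum tube with the sample type on the label, and compare paired serum and plasma before pooling their results.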